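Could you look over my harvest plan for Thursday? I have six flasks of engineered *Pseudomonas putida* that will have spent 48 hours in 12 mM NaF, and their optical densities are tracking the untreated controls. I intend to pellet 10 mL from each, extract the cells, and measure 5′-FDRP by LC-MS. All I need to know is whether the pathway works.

Analyze the supernatant as well as the cells, calibrating for submicromolar concentrations. Despite its charge, expect most 5′-FDRP in the medium and very little in the pellet, so extracts alone could make a working pathway look dead. Charge only retains a molecule behind intact membranes, and fluoride can damage them without changing your growth curves. Export might also contribute, as the exit route is unresolved. The evidence is limited, so check your own split by comparing recovery-corrected amounts in medium, wash, and pellet. Judge the pathway by their sum.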